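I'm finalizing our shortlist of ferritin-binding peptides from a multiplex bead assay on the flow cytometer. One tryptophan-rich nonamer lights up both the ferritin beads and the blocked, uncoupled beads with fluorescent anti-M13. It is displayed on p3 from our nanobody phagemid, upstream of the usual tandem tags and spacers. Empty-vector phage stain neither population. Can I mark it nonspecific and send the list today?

That label could discard a selective ligand. A hydrophobic peptide and a long tagged linker can create background together, which empty vector cannot reveal. Reclone the nonamer with just three alanines before p3, removing the tags and any amber codon. Stain both bead populations with dilutions of each version at matched virion concentrations, alongside both empty vectors. Keep the peptide if blank staining drops and ferritin staining survives. If blanks stay bright, investigate bead or blocker binding. Evidence for this fix is thin, so let that comparison decide.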